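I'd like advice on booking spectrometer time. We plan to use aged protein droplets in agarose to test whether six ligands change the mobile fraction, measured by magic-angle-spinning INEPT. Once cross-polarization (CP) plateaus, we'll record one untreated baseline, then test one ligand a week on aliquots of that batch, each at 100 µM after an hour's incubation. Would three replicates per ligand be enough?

Before counting replicates, notice that treatment and baseline will differ in age. If age changes the signal obtained per molecule, later samples will seem to hold different amounts, however often you repeat them. Chromosome counting from DNA contact reads suffers similarly: the inactive X is overcounted, possibly because of its folding, and normalising to the parental cells can fail when their folding differs.

Your early baseline is like those parental cells, with molecular motion in place of folding. Should motion quicken with age, the last ligands tested would look like the best liquefiers.

A flat CP signal doesn't mean that the droplets have stopped changing. Solid can appear within hours, and INEPT can go on rising and sharpening for weeks after CP settles, probably because the protein still in the liquid tumbles faster. This isn't seen consistently across laboratories, so follow an untreated aliquot throughout, with separate curves for the two signals.

Book the ligands close together in random order, and include an untreated control of the same age in every session. Allow roughly 10% intensity uncertainty between sessions, and choose the replicate number from the scatter among age-matched controls. Reserve time to measure proton and carbon T2 for any hit, and correct its area for relaxation during transfer before reporting more mobile protein.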